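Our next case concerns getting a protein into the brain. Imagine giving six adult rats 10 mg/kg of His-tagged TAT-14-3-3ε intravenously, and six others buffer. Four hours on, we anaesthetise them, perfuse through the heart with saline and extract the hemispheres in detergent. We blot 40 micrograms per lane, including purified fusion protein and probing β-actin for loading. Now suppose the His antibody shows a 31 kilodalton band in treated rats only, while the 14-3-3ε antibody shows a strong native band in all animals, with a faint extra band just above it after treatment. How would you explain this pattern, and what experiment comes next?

We read this as intact fusion protein reaching the brain: the tags make it run just above native 14-3-3ε, and both antibodies detect it. Could leftover blood account for it? Blood occupies only a few percent of brain volume, perfusion removes most of that, and a small TAT protein should largely have left the circulation by four hours. We would expect roughly picograms per lane, too little to show beside the abundant native protein. The reading therefore holds, with a modest amount delivered to brain tissue. Next we locate it, staining sections for His alongside neuronal and endothelial markers to see how much has passed beyond vessel walls into neurons.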